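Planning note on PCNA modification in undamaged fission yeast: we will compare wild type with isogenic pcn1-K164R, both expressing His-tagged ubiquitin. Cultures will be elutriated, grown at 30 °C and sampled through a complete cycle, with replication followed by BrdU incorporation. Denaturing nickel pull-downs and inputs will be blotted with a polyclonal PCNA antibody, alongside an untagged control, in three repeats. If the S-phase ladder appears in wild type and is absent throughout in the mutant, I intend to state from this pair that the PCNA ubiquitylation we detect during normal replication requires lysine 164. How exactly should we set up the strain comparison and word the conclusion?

I first ask whether there should be a signal without damage. Fission yeast ubiquitylates PCNA during ordinary S phase, so the expectation is sound. Replication occupies a small part of a cycle lasting roughly two and a half hours, and elutriated cells start in early G2. Sampling every 15 minutes should catch the peak around septation. Even if the mutant runs a little late, a complete cycle with BrdU prevents a delay from looking like absence.

Could the mutant ladder simply be invisible? One substitution is very unlikely to abolish recognition by a polyclonal antibody, and the inputs test that directly. Denaturing purification removes noncovalent partners, while the untagged control reveals PCNA sticking to nickel. PCNA carrying only SUMO should not be specifically recovered through tagged ubiquitin. A failed pull-down confined to every mutant sample in three repeats is implausible.

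Another lysine might carry a trace of ubiquitin below detection, but the claim concerns only what is detected. Likewise, K164R blocks any modification of that residue, which would complicate assigning a phenotype to ubiquitin but does not undermine a statement that the residue is required. I am confident that this pair can support the intended conclusion.

I would proceed as planned, with both alleles at the native pcn1 locus and the same His-ubiquitin construct and BrdU uptake and incorporation machinery in each strain. In each repeat, I would grow and elutriate them identically, process equal amounts of protein, and blot wild type and mutant together with their inputs and the untagged control at the same exposure, comparing samples by BrdU stage.

If the pattern appears, I would write: “In otherwise untreated fission yeast expressing His-tagged ubiquitin, the PCNA ubiquitylation detected during S phase requires lysine 164, as conjugates were present in wild type and undetectable throughout the cycle in pcn1-K164R in three independent experiments.”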